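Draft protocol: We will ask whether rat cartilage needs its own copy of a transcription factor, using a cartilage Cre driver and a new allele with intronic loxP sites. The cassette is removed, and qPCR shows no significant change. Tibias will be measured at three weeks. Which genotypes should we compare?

Comments: The deletion is local, but its machinery is everywhere. Anything added to enable a manipulation can have effects that get credited to that manipulation. In bacteria, a sugar supplied to switch on a replacement gene can rescue the mutant by itself.

Here, two impaired alleles could shorten bones from anywhere in the body, so Cre;fl/fl versus Cre;fl/+ could falsely implicate cartilage. A mouse allele with all your reassuring features can be nearly null without Cre. In rats, treat this as a suspicion to test.

1. Intercross Cre-free heterozygotes, looking for 25% homozygotes.
2. Measure wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl tibias.
3. Stain each group's growth plates for the protein.
4. Attribute to cartilage deletion only the shortening beyond that in Cre-negative homozygotes.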